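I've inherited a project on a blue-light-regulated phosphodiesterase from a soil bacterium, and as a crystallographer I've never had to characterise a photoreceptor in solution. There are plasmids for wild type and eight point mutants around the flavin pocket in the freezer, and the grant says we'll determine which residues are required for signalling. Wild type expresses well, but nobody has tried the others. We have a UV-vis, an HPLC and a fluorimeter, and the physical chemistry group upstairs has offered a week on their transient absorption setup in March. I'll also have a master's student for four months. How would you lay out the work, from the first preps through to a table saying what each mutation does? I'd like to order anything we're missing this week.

I'd measure folding, photocycling and light-regulated activity for each mutant, saving March for those with altered photochemistry.

1. This week, order a 450 nm LED with driver, a power meter, red safelights, flavin standards, substrate and product standards, and a C18 column. EAL or HD-GYP domains suggest cyclic di-GMP as the substrate.
2. In month one, establish the assays on wild type while the student sequences and test-expresses the mutants.
3. In month two, purify them, including gel filtration. Measure flavin loading, spectra in darkness and sustained light (noting even small shifts), and recovery at a fixed temperature. Try reconstituting any pale preps.
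4. In month three, measure rates in continuous light and darkness by HPLC, ideally from two independent preps. Start with 0.1 to 1 µM enzyme, 100 to 500 µM substrate and 5 to 10 mM MgCl2, keeping conversion below 15%. Quench dark samples under red light.
5. Take wild type and two or three mutants upstairs. Ask now about sample requirements and time range, since BLUF photochemistry needs picoseconds and LOV adduct formation microseconds.

Give the table columns for yield, oligomeric state, flavin loading, spectral shift, recovery time, both rates and fold regulation. Then classify each mutant as normal, misfolded, flavin-free, photoinactive, locked on or uncoupled. If one looks dead upstairs, let its rates decide whether it signals, since a lit state too scarce to see after one flash may still build up under continuous light. Only folded, flavin-loaded mutants tell you that a residue is specifically required for signalling.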